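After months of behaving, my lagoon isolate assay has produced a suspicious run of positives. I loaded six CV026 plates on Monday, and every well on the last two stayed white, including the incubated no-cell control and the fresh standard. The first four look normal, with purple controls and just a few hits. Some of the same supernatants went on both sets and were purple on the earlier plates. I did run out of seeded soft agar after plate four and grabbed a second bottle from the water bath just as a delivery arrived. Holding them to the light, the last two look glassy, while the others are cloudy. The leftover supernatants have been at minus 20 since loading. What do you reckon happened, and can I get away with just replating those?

The second bottle almost certainly had no live CV026 in it. Glassy plates mean no lawn grew, and the white fresh standard confirms that those plates couldn't report anything. Most likely the delivery interrupted you before you seeded it. Otherwise, the cells went into agar that was too hot or sat too long in the bath. The same repeat fixes either.

Yes, just replate the samples from those two plates. The first four stand on their own controls, and AHL should keep fine for this long at minus 20, provided the supernatants aren't alkaline.

Cool fresh soft agar to about 45 degrees, add your usual amount of overnight CV026, and pour straight away. Thaw and mix the supernatants, then load them with a fresh standard and Monday's frozen no-cell control on each plate. Add one supernatant that was purple on the earlier plates to check that the signal survived freezing, and an earlier hit if there's room.

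Only score white wells as hits once the lawn is cloudy and the controls are purple. If the fresh standard works but the frozen controls fade, redo the incubations for those samples. In future, put a strip of tape on each bottle as you seed it, so an interruption can't leave you guessing.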